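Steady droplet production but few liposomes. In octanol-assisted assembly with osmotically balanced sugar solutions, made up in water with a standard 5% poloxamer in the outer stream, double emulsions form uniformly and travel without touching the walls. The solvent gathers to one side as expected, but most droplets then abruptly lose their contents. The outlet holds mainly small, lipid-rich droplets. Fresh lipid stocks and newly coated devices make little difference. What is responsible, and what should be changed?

The likeliest cause is 5% poloxamer without glycerol. That much surfactant can rupture the membrane as the octanol separates, possibly through interfacial tension gradients, leaving the lipid-rich solvent pockets you collect. This varies between labs, so compare survival before and after each change on one chip, using an encapsulated dye to distinguish liposomes from octanol droplets.

Try 0.1% w/v poloxamer outside, confirming that it is P188. If the pockets then stay attached, try slower flow (about 1 mm/s) in a channel slightly shallower than the droplets, more lipid or negative charge, or centrifuging at 2,000 × g for one minute.

Alternatively, keep the poloxamer and add the standard 15% v/v glycerol to the inner, outer and collection solutions, which helps the membrane survive separation. Recheck the osmotic balance and retune the pressures for the higher viscosity. If bursting persists, lower the outer flow to reduce shear. If your experiment cannot tolerate glycerol, dilute it out slowly after formation.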